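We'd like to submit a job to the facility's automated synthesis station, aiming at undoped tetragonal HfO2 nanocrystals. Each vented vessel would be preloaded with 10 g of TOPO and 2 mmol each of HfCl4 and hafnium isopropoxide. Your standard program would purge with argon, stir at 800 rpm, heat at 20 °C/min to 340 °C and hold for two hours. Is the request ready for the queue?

Preloading means that the chemistry is free to begin while our block is still heating. Any crystallization that starts early can take a different course from the one it would follow at the programmed temperature.

In a flask, this mixture gives monoclinic rods at 5 °C/min, probably through nucleation between 200 and 340 °C. Our station is faster, but still spends seven minutes in that range. Nobody has established a rate that is fast enough, so I suspect you could lose the whole set to the wrong phase.

The established route to tetragonal dots is to add the premixed solids to TOPO already at 340–390 °C. Please send the powders mixed and sealed separately from the solvent. We'll make one flask batch, adding them in a single portion at 340 °C with vigorous stirring, argon counterflow, shielding and hood ventilation. Ask for 390 °C if you want slightly smaller tetragonal dots. We'll compare one station vessel with it by diffraction and TEM, and unless they match, make the rest by hot addition too.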